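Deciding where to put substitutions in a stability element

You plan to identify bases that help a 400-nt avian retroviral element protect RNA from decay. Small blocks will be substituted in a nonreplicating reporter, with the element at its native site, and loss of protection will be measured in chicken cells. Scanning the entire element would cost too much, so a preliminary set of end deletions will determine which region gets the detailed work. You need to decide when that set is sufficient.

Warning sign: The deletion set ends with several weak 3' truncations, and the scan is about to target the RNA they remove.

Why this misleads: This element works without its last 150 nt or so. Shallower cuts depress RNA levels, but protection returns once the flanking hairpin has been deleted altogether. Misfolding is only one candidate explanation, and you can choose the scan region without resolving it.

Fix: Build two or three more truncations beyond the weak ones, including one lacking the whole predicted hairpin. Assay replicates with full-length and no-element reporters. Accept the shortest active truncation as the edge. Wherever deeper cuts bring no recovery, use the last active construct provisionally and try a length-matched scramble of the next segment.

Confirmation: Put the 5' and 3' trims together. RNA levels should be close to normal with either wild-type or dominant-negative Upf1, while the no-element reporter rises with the latter.

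Next step: Restore the flanks for any work at a different stop codon, where the bare core can fail. For the native-site scan, concentrate your substitutions in the 155-nt core.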